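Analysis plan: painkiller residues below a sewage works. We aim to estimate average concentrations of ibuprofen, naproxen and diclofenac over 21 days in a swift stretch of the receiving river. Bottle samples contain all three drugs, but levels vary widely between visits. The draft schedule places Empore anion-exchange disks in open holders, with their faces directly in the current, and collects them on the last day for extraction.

These measurements arise as ionized drugs collect on a disk, so mass reflects average concentration only while the disk is intact and uptake is linear. In swift water, uncovered disks can begin deteriorating after about a week. By day 21 they may be difficult to process at all, which extract cleanup cannot fix. We will therefore amend the schedule.

1. Uncovered disks will serve only for detection over one to four days.
2. Quantitative samplers will carry a 0.2 µm polyethersulfone membrane and be calibrated with it fitted.
3. For each drug, we will fit M(t) = M∞(1 − exp(−kt)) and regress mass on time up to the half-time, ln(2)/k. Dividing the slope by the mean water concentration gives the sampling rate, Rs.
4. Consecutive deployments within the shortest half-time will span the 21 days, each yielding C = M/(Rs × t). Even covered disks can get halfway to equilibrium in six days.

These timings rest on limited experience with herbicides. We will first check disk durability on site, along with drug recovery and retention by the membrane.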